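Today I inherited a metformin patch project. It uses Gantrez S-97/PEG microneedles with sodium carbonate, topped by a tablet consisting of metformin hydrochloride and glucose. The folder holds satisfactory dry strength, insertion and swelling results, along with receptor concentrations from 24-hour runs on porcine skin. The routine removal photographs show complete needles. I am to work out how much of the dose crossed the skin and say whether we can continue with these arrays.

Is there any reason to doubt this gel under this tablet? Gantrez/PEG can shed tips during a day in skin when its reservoir is rich in hydroxypropyl-β-cyclodextrin, and dry testing gives no warning. With such a reservoir I would try PVA/PVP first. Our tablet, though, is just metformin hydrochloride and glucose. The drug dissolves readily without a solubiliser, so the gel never meets cyclodextrin. I can take the removal photographs at face value and keep the arrays.

That leaves the ordinary calculation. At each time point, I will multiply the receptor concentration by the receptor volume, then add the drug withdrawn in all earlier samples. Dividing the 24-hour total by the amount in the tablet and multiplying by 100 gives the percentage that crossed. For flux, I will plot cumulative amount per unit area against time and take the slope of the linear part.

I will do this separately for each cell, report the mean and standard deviation, and recommend continuing if delivery meets our target.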